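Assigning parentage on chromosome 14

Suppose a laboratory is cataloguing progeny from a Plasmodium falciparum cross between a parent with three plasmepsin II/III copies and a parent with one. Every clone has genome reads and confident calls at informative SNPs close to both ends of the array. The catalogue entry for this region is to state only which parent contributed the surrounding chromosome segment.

A hasty assignment from read depth would credit every single-copy clone to the single-copy parent, although offspring can inherit the amplified parent's segment with just one copy. That mismatch makes markers unreliable when the question is how dosage affects drug response. This catalogue asks only about ancestry, which the flanking SNPs record whatever the count. Compare each clone's alleles with those of the parents in the ordinary way. Where the two flanks match different parents, record a recombinant, and where both match the same parent, assign the segment to that parent.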